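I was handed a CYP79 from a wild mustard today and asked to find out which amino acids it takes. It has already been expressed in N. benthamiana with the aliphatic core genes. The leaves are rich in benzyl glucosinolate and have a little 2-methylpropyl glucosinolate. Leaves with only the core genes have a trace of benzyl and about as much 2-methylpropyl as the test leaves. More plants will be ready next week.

Phenylalanine looks safe, since that product is far above background. My first impulse is to subtract the control and cross off leucine. But that assumes the leaf keeps making its own 2-methylpropyl glucosinolate while a busy CYP79 is present, and that background can vanish. The little peak could be all host or all enzyme. Extra replicates would not tell me which.

What I need most is an active enzyme that leaves leucine alone. CYP79A2 uses phenylalanine, so it fits. Next week I will run it beside my candidate and the no-CYP79 mix, holding the downstream genes and each strain's dose constant. I will measure every product in all three and show the values unsubtracted, with detection limits.

I will compare the controls first. If their 2-methylpropyl levels agree, subtraction becomes defensible. If a comparably active CYP79A2 wipes out the peak while my candidate keeps it, I have a hint of weak leucine use. I would then give microsomes leucine alone and look for the oxime.

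Could I just use CYP79A2 as my blank? No, because my enzyme might suppress less. The evidence for suppression is slim, and competition is only a guess at its cause.

If anyone wants an amount, I will quote max(0, M − B) to M, where M is the candidate mean and B is the no-CYP79 mean. That leaves out sampling error and assumes my enzyme does not boost host production. A significant excess over B would support leucine use, but today's tie goes down as unresolved.

Before ranking or rejecting anything, I also need the aromatic core genes. Both sets handle both classes, and swapping them can shift a product severalfold or change a weak enzyme's main product. Chain elongation genes get their own treatment at matched doses, since a major product may disappear with them. My conclusion will cover what the enzyme accepts in these leaves with these partners, and will leave its role in the mustard open.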